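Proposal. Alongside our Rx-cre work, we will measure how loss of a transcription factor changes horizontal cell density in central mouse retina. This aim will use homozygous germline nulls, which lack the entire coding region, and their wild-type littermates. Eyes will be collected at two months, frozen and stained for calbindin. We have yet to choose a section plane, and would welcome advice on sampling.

Review. Whenever a loss is measured after removing something, I ask whether the removal could have spared cells that sustain normal function. Antibody depletion of neutrophils, for example, barely slows the breakdown of certain implants, possibly because the few remaining cells suffice. In your Rx-cre animals, deletion may be complete only nasally, and dorsoventral sections would then include enough intact cells to understate the phenotype.

Such escape depends on deletion happening separately in each progenitor. The mice in this aim inherit two null alleles, so every retinal cell lacks the gene from the outset.

Standard dorsoventral sections through the optic nerve head are suitable. Count coded slides at matching central positions, average the fields within each mouse, and compare the genotypes as usual.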